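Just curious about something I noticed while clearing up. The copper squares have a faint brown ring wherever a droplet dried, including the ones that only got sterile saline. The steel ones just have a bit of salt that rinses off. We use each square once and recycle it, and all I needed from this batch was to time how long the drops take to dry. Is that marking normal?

Yes, that's normal. Copper tarnishes when it's wet and exposed to air, and the chloride in saline speeds that up, leaving a thin brown layer that is mostly copper oxide. It forms a ring because oxygen reaches the metal most easily at the drop's thin edge, where salt also concentrates during drying. The saline-only marks show that it doesn't need anything else in the drop.

Stainless steel is protected by its own invisible chromium oxide film, so the salt just sits on top and rinses away.

Your drying times are fine to use, since each drop started on a fresh square, and there's no need to polish the marks off before recycling.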